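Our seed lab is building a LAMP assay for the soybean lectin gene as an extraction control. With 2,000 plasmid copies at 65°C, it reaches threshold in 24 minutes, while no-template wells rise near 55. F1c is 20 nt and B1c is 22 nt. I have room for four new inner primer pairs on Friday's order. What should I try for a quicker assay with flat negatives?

Trim both F1c and B1c from their 5′ ends, making pairs near 17, 15-16, 14 and 12 nt, with individual stem Tm values around 57, 52, 47 and 40°C. Preserve the rest of the set. Matching stem Tm to the reaction temperature is often unnecessary, and much shorter stems frequently improve speed or background. These targets have limited support, and your optimum needs finding, so give every pair 90 minutes with replicate positives and no-template wells. Pick by cleanest worst negative first and speed second, then verify sensitivity in seed extract.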